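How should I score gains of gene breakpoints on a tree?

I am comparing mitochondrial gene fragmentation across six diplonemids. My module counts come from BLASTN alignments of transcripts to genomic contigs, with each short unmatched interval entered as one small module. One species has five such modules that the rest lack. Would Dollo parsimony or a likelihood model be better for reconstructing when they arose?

Check those five entries before choosing, because either model will treat a false module as a real gain. Dense A-to-I and C-to-U editing at a module's end makes BLASTN stop early. Your matrix could therefore be scoring heavier editing as greater fragmentation.

For every unmatched interval in all six species, retrieve the genomic continuation of both adjacent matches, a little longer than the interval and on the transcript's strand. Lay these against the transcript without gaps, permitting only DNA A opposite cDNA G and DNA C opposite cDNA T as differences. Both sides may contribute, although a few matching bases prove little. Remaining T runs at the junction may be added uridines.

Where the flanks account for the interval, delete the extra module and correct the breakpoint. Use DNA reads to rule out variants. Where they do not, search all contigs and raw reads allowing the same changes, and score unlocated pieces as unknown. Evidence for such false modules comes from one species, and editing varies between lineages, so decide each gap individually. Then run your reconstruction on the corrected matrix.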